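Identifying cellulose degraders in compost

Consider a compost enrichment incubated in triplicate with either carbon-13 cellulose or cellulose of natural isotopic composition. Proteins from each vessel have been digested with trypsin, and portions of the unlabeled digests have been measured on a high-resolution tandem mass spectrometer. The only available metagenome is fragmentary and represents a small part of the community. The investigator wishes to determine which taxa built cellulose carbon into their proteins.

A search database can be made directly from the spectra by de novo sequencing. Its success depends chiefly on what is excluded before the search.

Raw output may hold around ten false sequences for each true one. The most damaging differ from a real peptide by a few residues while retaining its mass. Because they were derived from the observed peaks, they can score above the real peptide, and decoys do not expose them. Label is then attributed to the wrong taxon or left unassigned. Striking out these matches does not reinstate the correct ones, whereas excluding the variants in advance can recover more labeled peptides than it sacrifices.

1. Run Casanovo on material containing at most about 5% carbon-13. Blend heavily labeled digests 1:1 with unlabeled peptides before measuring them. Heavily labeled material alone is unsuitable.
2. Merge predictions from all sequenced runs, retaining scores above 0.99.
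3. Search the entries as uncleaved peptides at a 1% false discovery rate, and calculate incorporation with MetaProSIP.
4. Rebuild the database and repeat the search at several thresholds, examining reassigned spectra. Adopt the threshold that maximizes labeled peptides present in two or more samples and matching reference proteins from plausible organisms. Refiltering existing results shows only the losses.
5. Include tryptic peptides of an absent species and estimate the false discovery proportion as E(1 + 1/r)/(T + E). Here E and T are the foreign and target peptides identified, and r is the ratio of foreign to target entries. About 1% is attainable. Record the fraction lacking any reference match too, since the estimate overlooks near misses.
6. Determine lowest common ancestors with leucine and isoleucine treated alike. Accept taxa supported by three replicated peptides, and submit labeled peptides of unknown or unexpected origin to similarity searches.

Yields can be comparable to those from a genome-derived database, although scarce organisms may escape detection. Experience is confined to defined and enriched communities, so the threshold needs retuning for whole compost, weaker spectra, or software other than Casanovo 3.5 and MS-GF+.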